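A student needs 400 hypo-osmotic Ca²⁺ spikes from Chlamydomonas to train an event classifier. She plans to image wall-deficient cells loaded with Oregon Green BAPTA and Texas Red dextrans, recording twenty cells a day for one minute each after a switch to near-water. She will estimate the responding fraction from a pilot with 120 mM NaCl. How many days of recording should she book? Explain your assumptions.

The schedule borrows a response rate from one stimulus and applies it to another, in cells that lack a normal component. Sensitivity need not be a single property of a cell. Removing a component can favour one response and suppress another, making the borrowed rate meaningless.

Here the salt pilot may suggest that most cells respond, yet wall-deficient Chlamydomonas seem to give few or no hypo-osmotic spikes. The evidence is limited, and the explanation, possibly a sensory role for the wall, is unsettled. She would book a short run and probably finish with little but noise for training.

She should use a walled wild type and pilot the actual stimulus, a rapid change to deionized water with 50 µM CaCl₂. Candidate events should be labelled where the ratio exceeds baseline by 3% for at least two frames, at 3-5 frames per second, since a 10% cutoff loses most. If about half the cells respond, with about four spikes each, twenty cells yield forty spikes a day. She should provisionally book ten days, using walled cells throughout.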